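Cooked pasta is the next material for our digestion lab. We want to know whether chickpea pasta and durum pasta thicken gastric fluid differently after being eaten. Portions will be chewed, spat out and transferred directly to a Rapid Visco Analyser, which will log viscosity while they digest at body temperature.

Viscosity is inferred from resistance to stirring, so it describes the whole digest only when everything mixes. If chewed pasta clumps, a smooth wall lets the clump orbit with the paddle. Breaking it requires a fixed obstacle. Therefore, keep the standard paddle and add three upright wall baffles, 1 mm thick and evenly spaced, leaving about 1 mm clearance. Pieces catching there should cause fleeting spikes that qualitatively trace disintegration, while the baseline gives comparative viscosity. This extends a cereal-food method to pasta, so check for jams and confirm breakup by sieving.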